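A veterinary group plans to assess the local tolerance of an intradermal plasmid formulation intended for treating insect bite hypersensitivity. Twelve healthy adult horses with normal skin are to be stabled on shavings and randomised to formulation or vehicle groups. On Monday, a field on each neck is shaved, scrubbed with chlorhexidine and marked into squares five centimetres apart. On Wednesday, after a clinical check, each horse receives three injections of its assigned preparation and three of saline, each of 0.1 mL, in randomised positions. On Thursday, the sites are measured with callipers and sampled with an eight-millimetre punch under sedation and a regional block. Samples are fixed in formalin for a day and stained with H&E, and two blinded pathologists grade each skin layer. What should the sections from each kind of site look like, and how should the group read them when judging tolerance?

Thursday's sections will record Monday's shave and scrub as well as Wednesday's injections, so the first thing to settle is whether preparation alone could produce the lesions being graded. General principles only suggest some abrasion. It took experimental work to show that microscopic ulcers and perivascular dermatitis can be present three days later in outwardly healthy skin. Evidence on their frequency and healing time is thin.

Saline, vehicle and formulation sites may thus all show focal ulceration, with lymphocytes and macrophages around vessels and variable neutrophils. Plasmid DNA may add dermal inflammation, which should be easiest to distinguish below the injured surface.

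To reveal this background, the group should also biopsy an uninjected square and skin outside the shaved field in each horse. Similar ulcers throughout the prepared field point to the preparation. Damage should be attributed to the formulation only where its excess over saline is greater than in vehicle horses. Matching ulceration cannot show that the formulation spares the epidermis, because existing injury could conceal its effect.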